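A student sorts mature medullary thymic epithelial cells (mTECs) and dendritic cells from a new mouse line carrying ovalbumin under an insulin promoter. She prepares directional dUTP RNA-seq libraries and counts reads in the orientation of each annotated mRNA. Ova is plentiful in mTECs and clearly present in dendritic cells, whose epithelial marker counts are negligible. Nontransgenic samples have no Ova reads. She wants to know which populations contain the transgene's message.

**1. What is the usual reading, and when is it flawed?**

The usual reading equates transgene signal with message. It can fail when an assay merges sense and antisense RNA, as random-primed qPCR does. This is a plausible but unproven reason why RIP-mOVA gives signal in multiple antigen-presenting subsets, including dendritic cells, while RIP-OVAhi gives it only in mature mTECs. Each line needs measuring, whatever its promoter or tolerance phenotype suggests.

**2. Does that flaw affect her counts?**

No. Her libraries preserve the direction of each transcript, and she counted only reads matching the mRNA. Antisense reads have already been set aside, so separate reverse transcriptions for each strand are unnecessary.

**3. How should she proceed?**

She should normalize as usual and express both Ova and the epithelial markers relative to mature mTECs. Ova far above the markers argues against carryover, so she can report sense transcript in both populations. If these dendritic cells later stimulate ovalbumin-specific T cells, that alone will not demonstrate transfer, because they may have made the antigen themselves.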